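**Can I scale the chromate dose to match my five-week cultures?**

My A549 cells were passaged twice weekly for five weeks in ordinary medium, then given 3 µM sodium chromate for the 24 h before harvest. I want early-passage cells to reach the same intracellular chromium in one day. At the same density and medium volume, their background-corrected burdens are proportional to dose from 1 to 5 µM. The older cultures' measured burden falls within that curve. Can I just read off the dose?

Yes, you can. Extra care is needed when cells spend weeks being passaged in chromate and someone predicts their burden from a first-day reading. Such cultures can settle well below that reading, so an upward projection gives too high a matching dose.

Your cells spent those five weeks in ordinary medium and met chromate only on the final day. Both groups therefore have 24 h exposures, and you have measured the target directly. There is no chronic plateau to establish.

Read the dose from your early-passage curve. Since the response is proportional, you can equally calculate:

Required dose = early-passage test dose × older cultures' burden / early-passage burden at that test dose.

Subtract each group's untreated background and express both burdens in the same way, as chromium amount divided by the product of cell number and mean cell volume. Your target lies within the measured range, so this is ordinary interpolation. Keep the density, medium volume and exposure time you used for the curve, and go ahead with that dose.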